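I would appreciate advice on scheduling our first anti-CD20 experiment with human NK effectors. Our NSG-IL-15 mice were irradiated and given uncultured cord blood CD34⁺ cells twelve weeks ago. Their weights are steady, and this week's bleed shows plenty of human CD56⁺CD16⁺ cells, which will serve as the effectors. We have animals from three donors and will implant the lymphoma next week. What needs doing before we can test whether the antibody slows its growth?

Balance your treatment groups by donor and circulating NK count, then proceed on schedule.

The preparation hazard in IL-15 transgenic mice comes with injecting NK cells straight from feeder and cytokine expansion. Those activated cells can cause abrupt weight loss, particularly after irradiation, and benefit from two to four days in cytokine-free medium first. Your effectors developed inside the animals, so that step has no place here.

Record baseline weights and implant the lymphoma. Randomize within each donor to anti-CD20 or an isotype control, checking that NK counts and tumor burdens are similar. Dose both arms on the same days, measure tumors blind to treatment, and monitor weight and condition under your approved humane endpoints. Include donor in the analysis.

Bear in mind that anti-CD20 will also deplete the graft's normal human B cells. Mouse myeloid cells engage human antibodies too, so slower growth will not by itself prove NK involvement. That claim would need further controls, such as Fcγ receptor knockout hosts and an NK-depleted arm.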